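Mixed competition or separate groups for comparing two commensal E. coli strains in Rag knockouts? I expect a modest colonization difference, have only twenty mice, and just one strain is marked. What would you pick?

I'd pick mixed competition, because comparing strains within each mouse makes a modest difference much easier to detect.

1. Mark the second strain with a different neutral resistance if you can. Otherwise, patch 100 to 200 colonies per sample onto selective agar, which beats subtracting plate counts. Check first that the mice carry no resident E. coli.
2. Gavage about 10^8 CFU at 1:1 into fourteen mice across at least five cages, and plate the inoculum.
3. Use the other six to compete the marked strain against its unmarked parent, checking for marker cost.
4. Sample feces on days 1, 3, 7 and 14, and analyze input-corrected log ratios, allowing for cage.

Choose separate groups if one strain inhibits the other on agar, or if your question is how well each colonizes alone.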